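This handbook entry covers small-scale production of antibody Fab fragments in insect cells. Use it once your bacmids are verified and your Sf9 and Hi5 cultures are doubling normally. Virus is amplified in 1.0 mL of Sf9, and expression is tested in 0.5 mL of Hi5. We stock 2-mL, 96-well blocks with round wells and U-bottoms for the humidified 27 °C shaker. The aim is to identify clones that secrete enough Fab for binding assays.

1. Confirm a 3-mm orbit and select 1,200 rpm, because a cautious 800-1,000 lets Hi5 sink and grow poorly.
2. Use that speed for Sf9 transfection and amplification too. Infection enlarges Sf9, so a setting that suits healthy cells can leave infected ones on the bottom.
3. Test Hi5 and swollen Sf9 yourself, since this figure has only one laboratory behind it. Sample the top liquid immediately on stopping, mix, and resample. A higher second count reveals settling.
4. Correct any settling before rejecting a clone, because it can make a good producer look poor.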